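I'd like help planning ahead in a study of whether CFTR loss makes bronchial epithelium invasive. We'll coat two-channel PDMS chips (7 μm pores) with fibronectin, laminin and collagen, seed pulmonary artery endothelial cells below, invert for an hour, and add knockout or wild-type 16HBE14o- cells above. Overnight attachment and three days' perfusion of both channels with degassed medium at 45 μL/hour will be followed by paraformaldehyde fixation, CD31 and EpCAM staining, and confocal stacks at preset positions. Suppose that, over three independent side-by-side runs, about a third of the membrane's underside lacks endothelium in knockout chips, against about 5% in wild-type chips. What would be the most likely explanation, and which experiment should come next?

A membrane with 7 μm pores supports two cell layers, but motile cells can squeeze through it, much as in a Transwell migration assay. A cohesive epithelium mostly stays on top. Cells that loosen their junctions and become migratory can cross, spread on the coated underside and take space from the endothelium.

Bubbles or uneven flow can also leave bare patches, but they fit your result poorly. In a channel roughly 1 mm wide and 0.2 mm high, 45 μL/hour gives a shear stress of roughly 0.01 dyn/cm², far too little to strip attached endothelium. The medium is degassed, and both genotypes share the same perfusion conditions. Bubbles would have to favour knockout chips in three independent side-by-side runs, while the wild-type figure shows that routine losses amount to only about 5%.

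The most likely explanation is that knockout epithelial cells have migrated through the pores and displaced the endothelium. Your existing stacks can establish whether they crossed. In orthogonal views, expect EpCAM-positive cells beneath the membrane, occupying the CD31-negative areas and sometimes connected to the upper layer through pores. If those areas are empty, endothelial injury or retraction caused by secreted factors becomes the better explanation.

Next, I would run a rescue experiment with wild-type, knockout and CFTR-re-expressing knockout cells, labelling epithelium and endothelium in different colours and imaging the same positions over the three days. Measure both epithelial area on the underside and endothelial coverage. The time course will show whether epithelial cells arrive first and push the endothelium back, or fill gaps that have already opened. If crossing precedes endothelial loss, and restoring CFTR brings that loss back towards 5%, you will have good evidence that CFTR loss makes these cells invasive in this model.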